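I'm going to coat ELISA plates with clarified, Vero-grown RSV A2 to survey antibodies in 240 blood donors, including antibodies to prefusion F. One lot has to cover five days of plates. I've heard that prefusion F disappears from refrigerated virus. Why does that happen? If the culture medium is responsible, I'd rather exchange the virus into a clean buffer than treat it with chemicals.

The cause isn't known. The prefusion-specific epitope is lost selectively, sharply within a day at 4 °C and almost entirely by day three. F may be refolding to its postfusion form, and crude medium might affect the speed, but neither has been shown in these stocks. Choose fixation, which is known to slow the loss.

1. Get virus harvested at 60–63 hours, scraped and clarified cold. Skip sonication, which can leave little prefusion F to preserve.
2. Immediately add formaldehyde to about 0.05% and hold at 25 °C for 24 hours.
3. Dialyze into 550 mM sodium chloride, confirm inactivation separately, and store single-day aliquots at −80 °C.
4. Titrate fresh and fixed samples beside a stabilized prefusion standard in a sandwich ELISA, using a capture antibody that blocks neither AM22 nor motavizumab. For each detector, multiply the standard concentration at a linear-range absorbance by the sample's dilution factor there. Divide the AM22 result by the motavizumab result to get the prefusion share.

Run the survey on a fixed lot with a high share, thawing one aliquot each day.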